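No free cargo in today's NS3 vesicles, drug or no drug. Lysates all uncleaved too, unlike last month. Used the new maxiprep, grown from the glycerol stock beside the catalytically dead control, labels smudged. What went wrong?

You most likely grew up the catalytically dead control. An inactive protease gives exactly this pattern, with intact fusion in both lysates and vesicles regardless of drug, and the change coincides with a new prep from an ambiguously labelled stock. Since the lysates are uncleaved too, the problem lies before vesicle purification.

Send the maxiprep for whole-plasmid sequencing, along with last month's DNA if any remains. Compare the catalytic residues against both maps. The dead version is usually S139A in NS3 protease numbering. A diagnostic digest won't distinguish a point mutant unless it happens to change a restriction site.

While you wait, transfect small wells with the new prep, last month's DNA and a verified dead control, each with and without drug, and blot lysates at 24 to 48 hours.

- If the old DNA cleaves without drug and the new prep doesn't, the plasmid is at fault. Sequencing will show whether it is the dead control or, less likely, carries a new mutation in the protease or cleavage site.
- If neither cleaves and the sequence is right, look for inhibitor in the supposedly drug-free condition, such as a shared medium bottle or a mixed-up vehicle tube. Repeat with fresh medium and DMSO.
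- If both cleave, the mistake was specific to today's run, such as picking up the wrong DNA tube, and you can simply repeat it.

To recover, retransform last month's working DNA, pick a single colony and sequence it before making the next maxiprep. Even a rinse of the old tube will usually give colonies. If that is gone, streak both glycerol stocks and sequence two or three colonies from each, in case they are cross-contaminated. Then make fresh stocks with printed cryolabels and store the dead control in a separate box.

Keep today's vesicles and the maxiprep. If sequencing confirms the swap, you have your noncleaving control already made.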